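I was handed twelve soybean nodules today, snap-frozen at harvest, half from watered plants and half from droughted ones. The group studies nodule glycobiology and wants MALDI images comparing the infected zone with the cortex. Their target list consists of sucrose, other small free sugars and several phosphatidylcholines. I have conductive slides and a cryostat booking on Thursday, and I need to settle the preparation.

Most people would cut frozen sections, dry them and apply matrix. Is there any reason for me to do otherwise?

There would be if I were releasing N-glycans from proteins on the slide. Frozen plant sections can then yield nothing, perhaps because unfixed glycoproteins wash away or their glycans stay inaccessible. That job calls for formalin fixation, paraffin embedding and acidic retrieval, followed by drying without a water exchange so that PNGase H+ stays at low pH. The evidence is thin and other labs' results are mixed, so I would check that route on a pilot section.

But these targets are free sugars and lipids. Nothing needs releasing from a protein, and the baths used for fixation and embedding would extract the molecules I want.

I will therefore cut cryosections as usual, thaw-mount both groups on one slide, dry them under vacuum and apply matrix without washing. If the first section shows the target ions confined to the tissue, with no signal in cracks, I will run the rest.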